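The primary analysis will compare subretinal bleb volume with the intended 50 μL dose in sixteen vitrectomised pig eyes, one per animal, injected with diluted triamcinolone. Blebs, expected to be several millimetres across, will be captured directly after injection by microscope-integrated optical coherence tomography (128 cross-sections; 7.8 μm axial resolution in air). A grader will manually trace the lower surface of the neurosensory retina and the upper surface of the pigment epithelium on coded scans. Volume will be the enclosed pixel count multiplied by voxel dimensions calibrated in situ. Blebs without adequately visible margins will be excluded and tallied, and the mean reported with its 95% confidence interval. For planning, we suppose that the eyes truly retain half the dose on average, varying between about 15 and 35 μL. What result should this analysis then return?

I start from what retinal OCT segmentation was built for: thin, nearly transparent tissue with distinct reflecting boundaries, all within the imaging depth and at a known scale. These blebs are taller and contain scattering particles, so I need to check whether those properties survive. The in situ calibration handles scale, including the conversion from air to fluid, and the retina and pigment epithelium still provide distinct surfaces.

Could hand tracing distort the comparison? A 25 μL bleb about 5.5 mm across has a footprint of roughly 24 mm² and a height of nearly 2 mm. A consistent boundary error of 20 μm, several times the axial resolution, changes its volume by only about 0.5 μL. To erase a 25 μL shortfall, the grader would have to be wrong by about a millimetre everywhere. The rim is more ambiguous, but it holds very little fluid. Grader judgement is therefore a minor source of error.

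I also wonder about visibility. Triamcinolone can shadow the floor, and the tallest blebs could exceed the scan depth, so exclusions might preferentially remove large ones. With a diluted suspension and blebs of this size, I expect most to be traceable. Even losing the three largest of sixteen would lower the mean by only about 2 μL, and the tally would reveal if exclusions became common enough to matter more.

So I expect the analysis to return a mean near 25 μL, about 50% of the intended dose. A spread of 15 to 35 μL suggests a standard deviation of roughly 5 to 6 μL, giving a 95% confidence interval of about 22 to 28 μL with sixteen eyes, slightly wider after a few exclusions. That clearly excludes 50 μL and correctly shows a shortfall of about 25 μL, although it won't by itself say where the missing fluid went.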